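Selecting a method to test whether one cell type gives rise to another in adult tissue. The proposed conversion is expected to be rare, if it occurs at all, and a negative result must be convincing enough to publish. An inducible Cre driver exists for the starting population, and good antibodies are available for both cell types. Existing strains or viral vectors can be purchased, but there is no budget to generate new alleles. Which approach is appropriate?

Use pulse-chase lineage tracing, crossing your driver to a sensitive reporter such as Ai14. Give tamoxifen (typically 75 mg/kg daily for five days), collect a baseline after two to three weeks, and chase for several months.

For a convincing negative:

- Show that labeling approaches completeness in the starting population and is absent from target cells at baseline.
- Include oil-only controls for leak, and delay any injury until tamoxifen has cleared.
- Score both antibodies in confocal stacks, since overlapping cells mimic conversion.
- Count thousands of target cells in each of five or six mice. Zero among 30,000 gives a 95% upper limit near 0.01%, before allowing for incomplete labeling and clustering.

If Ai14 leaks, compare R26R-EYFP and mTmG in littermates and keep whichever labels more starting cells with your driver. Although brighter, mTmG can recombine far less often when Cre activity is limited, which could hide a rare conversion. A Cre-dependent AAV reporter saves breeding for a pilot, but incomplete transduction weakens a negative.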